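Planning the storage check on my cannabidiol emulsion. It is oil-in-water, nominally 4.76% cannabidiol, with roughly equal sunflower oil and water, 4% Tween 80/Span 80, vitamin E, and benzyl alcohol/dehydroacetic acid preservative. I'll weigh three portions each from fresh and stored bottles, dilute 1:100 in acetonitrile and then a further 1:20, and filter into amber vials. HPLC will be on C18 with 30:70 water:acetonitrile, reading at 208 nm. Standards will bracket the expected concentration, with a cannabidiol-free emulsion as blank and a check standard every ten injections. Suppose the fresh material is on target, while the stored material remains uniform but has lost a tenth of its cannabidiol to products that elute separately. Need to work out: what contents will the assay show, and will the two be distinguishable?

Sunflower oil dissolves poorly in acetonitrile, so the first dilution may leave droplets that retain some cannabidiol. Taking 1 g to 100 mL gives roughly 0.5 mL of oil against 200 times as much solvent, in which cannabidiol is very soluble. With thorough mixing and roughly equal partitioning, only about 0.5% would stay in the oil. Both bottles would lose the same fraction, so this will neither create nor hide a 10% drop.

At 208 nm many ingredients absorb, but the preservatives should elute well before cannabidiol, the blank checks the matrix, and the degradation products separate.

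The overall dilution is 2,000-fold. Fresh material should give about 23.8 µg/mL in the vial, corresponding to 47.6 mg/g, or 4.76%. Stored material should give about 21.4 µg/mL, corresponding to 42.8 mg/g, or 4.28%.

With typical preparation and injection scatter of roughly 1–2% relative, triplicates will clearly distinguish the two. The stored bottle should read about 90% of fresh, a drop of 0.48 percentage points.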